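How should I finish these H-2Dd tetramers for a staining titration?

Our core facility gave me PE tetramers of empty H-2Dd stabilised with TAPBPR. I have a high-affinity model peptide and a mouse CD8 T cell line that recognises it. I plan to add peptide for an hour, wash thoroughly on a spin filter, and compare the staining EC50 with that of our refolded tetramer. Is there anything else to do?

Best answer: Give the loading a whole night. TAPBPR widens the groove, so even strong binders load slowly onto H-2Dd. After an hour, chaperone is still attached, and filtration removes only what has been released. Expect that preparation to need roughly 2.5 times more tetramer for half-maximal staining than a fully loaded one.

Incubate overnight at 4 °C with a tenfold molar excess of peptide over MHC monomer. Block with a tenfold molar excess of biotin for one hour at room temperature, then wash with about 1,000 volumes of PBS on a 100 kDa filter.

Run the retained material on SDS-PAGE beside a no-peptide control. The TAPBPR band at 45–50 kDa should be gone. If it remains, load longer, verify peptide binding and wash again.

Include an irrelevant-peptide tetramer in your titration. Even properly loaded material may have an EC50 two to three times that of your refolded reagent. The timing evidence comes from one peptide, so titrate a one-hour aliquot too if you want to know the penalty for yours.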